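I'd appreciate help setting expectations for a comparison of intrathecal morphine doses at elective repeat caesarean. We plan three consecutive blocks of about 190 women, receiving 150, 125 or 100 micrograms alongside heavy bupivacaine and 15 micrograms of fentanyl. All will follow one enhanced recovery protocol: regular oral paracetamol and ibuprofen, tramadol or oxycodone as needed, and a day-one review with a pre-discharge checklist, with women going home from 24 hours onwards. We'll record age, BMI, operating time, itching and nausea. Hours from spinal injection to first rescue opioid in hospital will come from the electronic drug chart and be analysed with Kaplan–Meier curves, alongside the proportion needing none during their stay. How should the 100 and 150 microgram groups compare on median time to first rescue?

The natural expectation is that 150 micrograms will last longer than 100. Across this range, extra intrathecal morphine tends to extend analgesia modestly, at the cost of more itching and probably more nausea. The fentanyl wears off within a few hours and, like the regular paracetamol and ibuprofen, is common to all groups.

What could undo the comparison is discharge, since a woman who goes home before needing rescue has no event on the chart. For that to distort the median, appreciable numbers would have to leave before half their group had taken an opioid. Here everyone is observed for at least 24 hours, which covers most of the useful action of these doses, and first requests commonly come within that period. A median reached by 24 hours cannot be affected by discharge. If it falls somewhat later, Kaplan–Meier analysis with censoring at discharge avoids crediting women with opioid-free hours that nobody observed, although the tail is less reliable because comfortable women tend to leave first. The proportion needing none describes the hospital stay only, and all three blocks share the same discharge rules.

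The straightforward expectation therefore holds. Median time to first rescue should be shorter with 100 micrograms than with 150, by a few hours as a rough estimate, with 125 probably in between and considerable overlap among individual women.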